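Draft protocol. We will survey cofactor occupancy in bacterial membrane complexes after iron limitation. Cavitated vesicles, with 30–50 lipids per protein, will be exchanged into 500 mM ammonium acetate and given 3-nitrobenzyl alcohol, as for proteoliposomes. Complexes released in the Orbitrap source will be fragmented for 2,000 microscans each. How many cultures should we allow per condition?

Comments. The replicate estimate rests on a preparation imported from a much more lipid-rich sample. Such imports can address the wrong difficulty, and repetition cannot recover what every run misses.

These crowded vesicles probably need little help shedding lipid, but they tend to aggregate. Truncated acquisitions could lose weak cofactor-bound species and pass for variation between cultures. Suit the supercharger to this low lipid ratio first. Plain glycerol, usually washed out, charges enough for release while stabilising the membranes.

1. Replace the 3-nitrobenzyl alcohol with 5% (v/v) glycerol as a starting concentration, at about 300 μg/mL protein.
2. Compare with a glycerol-free aliquot at identical settings, looking for more complexes without collision-cell activation and a signal that lasts throughout.
3. Fix that formulation for both conditions, run three pilot cultures each, and set the final number from their variance.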